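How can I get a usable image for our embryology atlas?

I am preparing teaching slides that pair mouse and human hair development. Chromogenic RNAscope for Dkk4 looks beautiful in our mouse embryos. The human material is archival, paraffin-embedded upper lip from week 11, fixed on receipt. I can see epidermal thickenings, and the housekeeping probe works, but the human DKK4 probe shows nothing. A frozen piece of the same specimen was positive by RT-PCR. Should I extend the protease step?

Longer digestion is the usual response to a blank paraffin section, but it only helps when there is enough RNA to uncover. In uncultured human fetal skin, you should expect DKK4 to be essentially undetectable, even in placodes expressing other WNT targets. Nobody knows why. Your band is compatible with this, because endpoint PCR picks up transcripts too sparse to see on a slide.

I would spend the remaining sections as follows.

1. Look up candidates in human fetal expression data, inspecting raw counts and the proportion of positive cells. Multiply average log2 fold change by (fraction positive in placode / fraction positive in interfollicular epidermis). Genes scoring above 1.5 are worth staining.

2. Keep your block as the native specimen. Its age is suitable, since upper lip placodes appear around week 10.

3. Stain the same or an adjacent section for EDAR, FGF20 or SHH. This matters most, because it establishes that the thickenings are placodes with preserved RNA. It should also provide your atlas image.

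4. Test the human DKK4 probe on tissue made to express it, as your mouse slide used a different probe. Obtain fresh fetal skin and culture it on filters at 37°C in DMEM with 5% fetal bovine serum. Give one piece 250 ng/mL WNT3A plus 500 ng/mL RSPO2 and another vehicle. Fix after about 20 hours and embed both like your specimen.

5. Compare all four tissues using the appropriate species' probe. Mouse should be strong, native human blank, vehicle explants weak and stimulated explants clearly increased.

6. If the stimulated piece stains while confirmed native placodes do not, caption DKK4 as "below detection". If that piece is blank too, sort out the probe and stimulation first.

Avoid writing "absent". The evidence is narrow and leaves room for trace or transient expression. For a matching pair of pictures, use EDAR or SHH in both species.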